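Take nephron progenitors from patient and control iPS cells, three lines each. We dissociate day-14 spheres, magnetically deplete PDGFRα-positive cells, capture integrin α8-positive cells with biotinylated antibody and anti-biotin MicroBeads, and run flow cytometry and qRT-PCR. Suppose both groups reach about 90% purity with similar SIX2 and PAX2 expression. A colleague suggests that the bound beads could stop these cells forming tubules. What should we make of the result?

Your colleague's idea has a reasonable basis, because integrin α8β1 binds nephronectin and matters in kidney development. An antibody could block that contact, or beads could cluster the receptor and alter signalling. To prevent tubule formation, though, the effect would need to be strong, persist for days and interrupt something essential to epithelialization.

That seems unlikely here. MicroBeads are roughly 50 nm across, biodegradable and tiny relative to a cell, and magnetic capture needs only part of the surface receptor to be labelled. Bound complexes are internalized, shed and diluted by division while the cells make fresh integrin. The best-established role of α8 is also in the interaction between mesenchyme and ureteric bud, including support of GDNF expression, whereas tubule induction in culture is driven mainly by a supplied Wnt signal and cell–cell adhesion. Poor viability or reaggregation after dissociation would be a likelier cause of failure than the beads. Nor should the beads appreciably change SIX2 or PAX2 transcripts during a short, cold sort.

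The other point is that sorting makes populations alike by design. Similar final purity could conceal a substantial difference in how many progenitors each line produced, so any claim about induction efficiency should rest on the presort fractions and cell yields.

I would take the result at face value: patient and control lines both yield well-enriched cells with a nephron progenitor phenotype, with no evident difference in these markers. I would expect the bead-labelled cells to remain able to form tubules, and see no reason to change the sort. Marker expression does not itself establish equal differentiation capacity, so if you want to make that claim, reaggregate the cells, induce them and look for polarized, E-cadherin-positive or LTL-positive tubules. A defect confined to patient cells would then point towards the disease background, since both groups received the same beads.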